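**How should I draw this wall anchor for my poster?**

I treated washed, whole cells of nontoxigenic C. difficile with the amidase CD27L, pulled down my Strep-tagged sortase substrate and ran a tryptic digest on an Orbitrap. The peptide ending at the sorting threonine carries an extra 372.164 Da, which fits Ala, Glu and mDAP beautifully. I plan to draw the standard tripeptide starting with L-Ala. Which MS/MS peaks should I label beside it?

**Best answer:** Your alanine is probably last. CD27L digests of whole cells can yield stems lacking L-Ala, whatever the enzyme's annotation says. A stem with D-Glu first, mDAP second and D-Ala last has exactly your tripeptide's formula.

Search for both forms. Loss of Glu (129.043 Da) with Ala retained, y ions shifted by 243.122 Da, and loss of C-terminal Ala (89.048 Da) support the trimmed stem. Your proposed order should instead lose 71.037 and 200.080 Da. Require several agreeing ions that the protein's own residues cannot explain. Until then, draw Glu first and mark the order provisional.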